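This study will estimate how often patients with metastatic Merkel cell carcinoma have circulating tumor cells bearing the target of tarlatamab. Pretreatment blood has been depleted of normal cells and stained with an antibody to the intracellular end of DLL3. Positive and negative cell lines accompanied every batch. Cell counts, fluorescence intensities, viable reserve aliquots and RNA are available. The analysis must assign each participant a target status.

Samples with abundant unstained tumor cells will be coded "cytoplasmic epitope not detected," with target status undetermined. Tarlatamab binds extracellularly, and altered tail splicing might abolish staining while preserving binding, which batch controls cannot reveal. Because this mechanism remains unproven, we will test it by staining unpermeabilized reserve cells for the extracellular domain and sequencing the transcript's tail-encoding region alongside a positive control. Surface signal with altered splicing will indicate a probable false negative. We will assign low expression when both stains are negative and transcript is scarce. Other combinations will remain unresolved.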